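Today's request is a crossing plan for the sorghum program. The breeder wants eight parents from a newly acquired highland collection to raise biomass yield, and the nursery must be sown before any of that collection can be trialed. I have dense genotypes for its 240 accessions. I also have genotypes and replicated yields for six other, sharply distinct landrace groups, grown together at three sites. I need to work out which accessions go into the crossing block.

The crosses will only be as good as my ranking within the highland group, which has no yields in training. I will use genomic BLUP with the intercept as its only fixed effect.

My mapping habits tell me to add group labels or principal components (PCs). However, those terms also change the estimated marker effects, so they can reorder highland accessions. A group factor usually costs several hundredths of correlation, plausibly by discarding contrasts that inform alleles segregating in the target. Unshrunk PC slopes often do little, but can occasionally cost several tenths. Random cross-validation would probably show a reassuring tie, since every tested group stays in training.

1. I will adjust yields for sites and blocks, preserving genetic differences among groups.
2. I will build the relationship matrix G across all seven groups and fit y = μ + u + e, with Var(u) = Gσ².
3. I will drop each measured group in turn and correlate predictions with yields inside it, repeating this with a group factor and with PCs. I need both the mean and the worst loss, and only consistent gains will change my default. Other labs report mixed results, so this check is essential.
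4. I will subtract the leading PCs' contribution from G and inspect the highland group's remaining links to training. If there are few, I will warn the breeder that the shortlist is uncertain.
5. If marker effects seem to differ among groups, I can multiply the marker cross-product XX′ elementwise by a Matérn correlation of distances between leading PC coordinates, estimating scale and shape by restricted maximum likelihood from several starts. I will keep it only if fit improves strongly, with lower BIC, and step 3 agrees. That rule is post hoc, and marginal improvements in fit can accompany large losses.

Finally, I will rank the highland accessions on predicted u and propose crosses among the top eight.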